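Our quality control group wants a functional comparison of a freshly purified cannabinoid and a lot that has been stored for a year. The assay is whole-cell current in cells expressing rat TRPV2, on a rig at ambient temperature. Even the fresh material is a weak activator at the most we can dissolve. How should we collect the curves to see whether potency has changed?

At ambient temperature, sluggish responses can make timing differences look like lot differences. Give every cell a single compound-free heat ramp to about 60 °C, then test the whole dilution series at an unchanging 42 °C. The ramp boosts sensitivity, while continued warmth lets currents level off in a practical time, which the ramp alone may not achieve.

Use one cell per coverslip, await a plateau at every dose, and subtract the post-ramp 42 °C baseline before Hill fitting. Confirm that the fresh lot's curve saturates before comparing apparent EC50s.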